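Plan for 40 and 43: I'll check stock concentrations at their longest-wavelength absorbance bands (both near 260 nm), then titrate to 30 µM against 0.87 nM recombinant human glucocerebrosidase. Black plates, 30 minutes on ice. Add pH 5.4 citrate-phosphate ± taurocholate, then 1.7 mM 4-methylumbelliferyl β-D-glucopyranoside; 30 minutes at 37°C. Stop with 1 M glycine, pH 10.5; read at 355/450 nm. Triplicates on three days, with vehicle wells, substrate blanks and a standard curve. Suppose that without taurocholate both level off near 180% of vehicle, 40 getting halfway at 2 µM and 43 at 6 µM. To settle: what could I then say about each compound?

The substrate blanks won't reveal compound fluorescence, which can pass for activation in a methylumbelliferone assay. For that to happen, though, 40 and 43 would have to absorb the 355 nm excitation light. Their longest-wavelength bands lie about 95 nm below it, so at 30 µM or less, diluted further by the stop solution, neither should appreciably add signal or screen it. The glycine also brings all wells to essentially the same pH, so the extra fluorescence can be read as extra product.

I could then say that both compounds activate recombinant glucocerebrosidase on this substrate at pH 5.4 without taurocholate, each to about 1.8 times vehicle. Their maximal effects are similar, and 40 is about three times as potent, reaching 140% of vehicle at 2 µM against 6 µM for 43. Enzyme at 0.87 nM is far too dilute to deplete either compound. I'll fit each day separately, report the plateaus and half-maximal activating concentrations with confidence intervals, and normalize the taurocholate curves to their own vehicle wells.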